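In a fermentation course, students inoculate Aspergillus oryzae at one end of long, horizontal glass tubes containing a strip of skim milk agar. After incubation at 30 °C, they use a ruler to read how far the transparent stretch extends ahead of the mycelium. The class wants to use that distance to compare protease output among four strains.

Clearing is produced by enzyme that has already left the fungus, so it can continue when growth has stopped.

Measured from the inoculation point, let M be the distance reached by mycelium and D the distance cleared. The ruler reads D − M when this is positive, and zero otherwise. In the warmth both distances increase, and a rapid grower can overrun everything it digests. Very young cultures offer little improvement, having released little protease.

Now chill the tube. M becomes essentially constant, while diffusion and slow proteolysis keep increasing D. A measurable gap can then open.

Accordingly, start replicate tubes with about 1,000 conidia on equally deep strips of the same medium. After 3 days at 30 °C, mark the hyphal tips on the glass. Store all tubes for 7 days at 4 °C without letting them dry, and record M, D and D − M.

The timing is borrowed from plates and is unproven in tubes. Look for stationary tips, clearing ahead of a known producer and an opaque uninoculated tube. Treat the ranking as approximate until supernatant assays support it.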